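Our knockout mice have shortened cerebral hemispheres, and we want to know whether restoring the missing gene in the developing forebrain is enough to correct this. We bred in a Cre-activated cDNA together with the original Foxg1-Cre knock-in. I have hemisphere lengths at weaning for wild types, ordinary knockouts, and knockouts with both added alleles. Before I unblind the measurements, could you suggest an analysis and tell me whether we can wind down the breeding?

Keep breeding, because you need knockouts carrying Foxg1-Cre without the cDNA. That Cre allele replaces a copy of Foxg1, which the forebrain needs for growth, and homozygotes die around birth. If losing one copy makes your knockout's hemispheres smaller still, the cDNA could restore considerable growth and only bring them back to ordinary knockout size.

1. Confirm the exact allele in your colony and treat it as a second mutation.
2. Collect wild types (W), knockouts with one Cre copy (D), and knockouts with one Cre copy and one cDNA copy (R). Make D and R littermates with the same reporter, if any, and match age, sex and strain background. This pairing matters more than anything else in the plan.
3. Calculate the gain in mean length, R − D, with a confidence interval that accounts for litter. The share of the deficit recovered is (R − D)/(W − D).
4. Retain ordinary knockouts (M), so that D − M estimates what the Cre allele does. If numbers allow, add cDNA-only knockouts to detect leaky expression, and Cre-only wild types to detect effects outside the knockout.
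5. Confirm with an independent forebrain Cre line, using its own Cre-only knockouts. Check where else each line recombines before assigning the effect to forebrain cells.

Your existing data give R − M, which equals (R − D) + (D − M). They can show whether normal length was reached, but cannot separate the cDNA's benefit from the Cre allele's effect. Even with D, partial recovery might reflect correction of the added defect alone.

I cannot predict the size of that defect in your knockout, and this line's effects vary with strain. If the interval for D − M is narrow and close to zero, ordinary knockouts will serve as the baseline. If there is a difference, you would need a separate Foxg1 loss-of-function allele to distinguish gene dosage from Cre itself or linked variants.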